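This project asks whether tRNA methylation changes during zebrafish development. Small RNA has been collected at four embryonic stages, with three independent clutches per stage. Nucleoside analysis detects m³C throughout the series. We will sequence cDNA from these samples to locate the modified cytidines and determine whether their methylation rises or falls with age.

All libraries will be made with ProtoScript II in its supplied buffer containing 1 mM dNTPs and 10 mM DTT, incubated for one hour at 42 °C and then 16 hours at 35 °C. HIV-1 RT and RT-1306 might seem better sources of mismatches, but low fidelity and m¹A bypass are unreliable guides to m³C. At this base, ProtoScript II tends to stall less than HIV-1 RT and miscopy slightly more than either.

Because support for that ordering is narrow, we will verify performance with a synthetic m³C spike-in. Ligating the second adapter to cDNA will preserve truncations, allowing us to score mutated read-through as a share of all reads reaching the site.

For each cytidine, the mutation rate will be non-C calls divided by coverage. Initial calls will require at least 20 reads, 20% mutation and a halving of that rate in an AlkB D135S-treated portion. Background and replicate agreement will guide adjustments. Stage differences will be reported as relative changes, and unfamiliar sites will remain candidates pending independent confirmation.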